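Can preparing a sample remove what you came to measure? Microbiologists add EDTA to help a fluorescent probe reach bacterial walls, yet some species then stop labelling. Possibly the treatment strips away the layer that the probe binds, or metal ions that it needs.

Biochemists capture the motor protein myosin on beads and wash it to identify its partners. They can miss calmodulin, which fills most sites on the working motor, probably because it lets go during washing. In both cases, a helpful step makes a real association look absent.

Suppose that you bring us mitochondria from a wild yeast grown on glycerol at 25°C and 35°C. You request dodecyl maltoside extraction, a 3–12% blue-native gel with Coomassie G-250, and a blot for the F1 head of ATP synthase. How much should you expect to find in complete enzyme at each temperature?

Here too, a noncovalent association must survive processing to be counted. The dye corresponds to the EDTA or the washes, and the vulnerable contact joins F1 to the membrane sector, Fo. Coomassie can break that contact in mammalian extracts. For your yeast this is only a suspicion, but you may see less complete enzyme than the cells contained, and unequal losses could pass for a temperature effect.

The dye supplies charge for migration, so it needs a replacement. We recommend high-resolution clear-native PAGE as your primary method, with 0.05% sodium deoxycholate and 0.02% dodecyl maltoside in the cathode buffer and no Coomassie anywhere. Trying another extraction detergent on blue gels cannot exclude dye damage. Instead, send enough of one extract to run both ways, and treat free F1 seen only with Coomassie as a likely artefact.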